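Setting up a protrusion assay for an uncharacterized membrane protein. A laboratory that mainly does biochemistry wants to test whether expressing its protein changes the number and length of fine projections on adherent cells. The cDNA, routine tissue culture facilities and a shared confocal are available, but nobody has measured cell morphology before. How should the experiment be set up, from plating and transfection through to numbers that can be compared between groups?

I'd compare transfected cells with a membrane marker control in COS-7 cells, which are flat and transfect easily.

1. Plate about 25,000 cells per well on fibronectin-coated #1.5 coverslips in 24-well plates.
2. Next day, cotransfect 400 ng of your plasmid or empty vector with 100 ng GFP-CAAX. Confirm expression by immunostaining if possible.
3. After 24 hours, fix in warm 4% paraformaldehyde for 15 minutes, pipetting gently and keeping coverslips wet.
4. Permeabilize for three minutes in 0.1% Triton and stain with far-red phalloidin.
5. Image 25 isolated, moderately green cells per group at 63x, using identical settings and 0.3 µm z-steps.
6. Trace projections over 1 µm blind in Fiji, recording length and number per unit perimeter. Use GFP, since phalloidin can miss actin-poor tubules.
7. Compare paired experiment means from at least three independent transfections.

Myosin-X makes a good positive control. In a pilot, check that GFP reaches the same tips as a red-tagged version of your protein, and measure live if fixation shortens or removes projections in either group.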